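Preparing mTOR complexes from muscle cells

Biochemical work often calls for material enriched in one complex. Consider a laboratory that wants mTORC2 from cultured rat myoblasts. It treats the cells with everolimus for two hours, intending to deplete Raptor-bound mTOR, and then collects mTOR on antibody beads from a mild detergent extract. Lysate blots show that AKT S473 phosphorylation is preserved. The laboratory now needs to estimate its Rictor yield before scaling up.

Allow for a lower yield of Rictor as well as Raptor. Brief everolimus can reduce recovery of both while sparing phospho-AKT, because phosphorylation reports enzyme activities in cells, whereas beads retain only associations that withstand extraction. Conversely, ATP-competitive inhibitors can suppress phospho-AKT with little loss of either partner.

This behavior is best described in digitonin extracts of mouse fibroblasts, so run a myoblast pilot. In about four matched preparations, divide each partner by precipitated mTOR, then divide the treated ratio by the vehicle ratio. Scale up from that measured recovery.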